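Two simulations with matching calcium depth profiles are easily misread as showing equal membrane binding. But an ion touching a lipid and one still wrapped in water can lie at the same depth, so only counting direct contacts separates them.

Likewise, flow cytometry can exaggerate reporter delivery to an epithelial sheet by including positive cells that merely lie on top, as confocal side views reveal. Both readouts confuse proximity with membership.

**Exercise.**

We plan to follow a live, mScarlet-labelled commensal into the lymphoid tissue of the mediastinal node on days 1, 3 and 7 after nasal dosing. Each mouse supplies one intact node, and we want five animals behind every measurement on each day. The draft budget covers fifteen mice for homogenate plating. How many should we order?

**Solution.** The budget assumes that one pooled number can establish position. Bacteria in the capsule and attached vessels are our unbound ions and overlying cells. They will inflate apparent entry, and the peak day might reflect drainage alone. Whereas a simulation can be reanalysed, a homogenised node cannot, so we need more animals.

Order thirty, plus controls given nonfluorescent bacteria. Hundreds of colonies can come from a node whose lymphoid tissue is nearly empty, so each day requires five mice for culture and five for sectioning. Leave adjacent tissue on, stain B220 and CD3, and tally bacteria by compartment over complete sections. Budget microscope time too: imaging a tenth of a node holding 300 bacteria gives only about 30 sightings. Repeat this on all three days, because location can shift.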